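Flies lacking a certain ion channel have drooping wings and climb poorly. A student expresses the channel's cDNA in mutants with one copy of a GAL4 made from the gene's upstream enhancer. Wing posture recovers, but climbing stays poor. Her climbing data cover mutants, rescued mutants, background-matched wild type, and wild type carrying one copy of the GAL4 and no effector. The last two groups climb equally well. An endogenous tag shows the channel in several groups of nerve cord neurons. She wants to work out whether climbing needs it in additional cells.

A rescue score arises from three contributions: what the mutation takes away, what the transgene gives back, and any harm done by the driver construct. Treating these as additive, purely for bookkeeping, gives

R = W − L + G − D.

Here R is the rescued score, W is the wild-type score, L is the mutant's loss, G is the gain from the transgene, and D is the cost of carrying the driver. The remaining deficit is therefore

W − R = (L − G) + D.

The usual reading equates this deficit with unrestored gene function, L − G. That fails when a fragment of the gene's own enhancer disturbs the behavior by itself. D can then be large for behavior and zero for anatomy, and it can follow the fragment to another activator or insertion site. Such a case needs a driver from an unrelated locus.

To find D, take animals with normal gene function and no effector, so that L and G are both zero. Their score is W − D. The student has this group, at the rescue's copy number and in the climbing assay itself, and it matches wild type. D is thus about zero, leaving

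W − R ≈ L − G.

She can read the deficit as incomplete restoration and proceed normally.

1. Compare the GAL4 pattern with the endogenous tag, and list the expressing neurons that the driver misses.
2. Repeat the rescue with a driver that also covers those neurons, using the same cDNA and the usual parental controls.
3. Knock the channel down in those neurons and score climbing.
4. If wider coverage does not help, examine timing, dose, isoform and genetic background.

Restored climbing with wider coverage, together with poor climbing after knockdown, would support a requirement in the additional cells.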